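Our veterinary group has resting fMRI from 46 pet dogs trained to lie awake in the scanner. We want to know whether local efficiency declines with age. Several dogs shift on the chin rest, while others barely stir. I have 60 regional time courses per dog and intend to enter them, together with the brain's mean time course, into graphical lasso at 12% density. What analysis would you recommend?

Take the mean time course out of each region by ordinary least squares before estimating any network. Calling it g, fit x = a + b·g + e and carry e forward. Do this after removing drift, white matter and ventricular signals, and the 24 motion regressors.

Entering g alongside the regions is unlikely to help. Graphical lasso metrics tend to track movement at about 5–25% density, with or without a global node, and become largely insensitive only above that. Prior regression weakens the dependence. At 12%, restlessness could otherwise pass for aging.

This guidance rests on limited human evidence, so verify it in your dogs. Retain an unregressed copy, because global regression can itself distort age differences. Adjust individual penalties to give common densities from 2% to 50%, and plot the correlation between efficiency and mean framewise displacement for both copies. Bootstrap their difference, resampling the same dogs for each.

Then model efficiency on age, mean displacement and average pairwise correlation. Should age and movement go together, that adjustment may hide some true decline.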